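Cell damage assays are meant to reveal which isolates of the yeast Candida harm human tissue. In serum-free DMEM, chosen for the host cells, most vaginal isolates make few invasive filaments and seem harmless, although the reference strain performs well.

A similar distortion arises when lung cells made from stem cells are compared with those from donors. Giving both the supporting fibroblasts that donor cells require erodes the stem-derived cells' identity. In each case, conditions chosen for one cell suppress the property being measured in another.

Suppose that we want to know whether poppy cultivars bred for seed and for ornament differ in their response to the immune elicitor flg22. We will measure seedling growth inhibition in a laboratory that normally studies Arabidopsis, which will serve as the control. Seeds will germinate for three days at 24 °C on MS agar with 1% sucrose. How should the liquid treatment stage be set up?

Whatever liquid we choose must serve plants of different origins, and defaulting to the resident organism's recipe risks underrating the others. The customary Arabidopsis medium would take the place of DMEM or the fibroblasts, and unequal masking could be mistaken for an effect of breeding.

Its 1% sucrose can conceal inhibition in poppy while Arabidopsis still responds, though the evidence is narrow and the mechanism untested. Transfer seedlings into 500 µL of sucrose-free MS with 5 µM flg22 or water, and weigh at least eight per treatment after five to seven days. Repeat independently. Before attributing differences to ancestry, compare 0% and 1% sucrose with everything else constant.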